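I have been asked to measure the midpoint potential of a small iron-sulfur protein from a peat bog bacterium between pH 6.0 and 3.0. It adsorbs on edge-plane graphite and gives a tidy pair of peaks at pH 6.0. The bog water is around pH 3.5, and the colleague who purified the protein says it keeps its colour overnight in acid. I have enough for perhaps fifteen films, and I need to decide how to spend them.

I should collect everything essential at pH 6.0 first, then give each lower pH its own fresh film and a return trip. The bog and the colour tell me nothing about life on graphite. A protein that tolerates acid in solution can stop working for good on an electrode, probably because the surface distorts it. If I took one film down the whole series, a single step could spoil every later reading.

I will descend by half units. For each film I record at 6.0, at the test pH and at 6.0 again. Recovery is the final baseline-subtracted peak area divided by the initial one. Rinsing also costs protein, so a control film gets the same swaps and timing, all at 6.0. My usable range ends where recovery falls clearly below the control's. I will retire any unrecovered film and take no midpoint from a collapsed wave.

If that happens, I need to locate the fault. I will run circular dichroism and visible absorption on dissolved protein at that pH, repeat the voltammetry under a dialysis membrane to prevent escape, and add salt to test for a reversible electrostatic effect. Intact spectra with persistent loss would point to the surface. Surface infrared could then show whether protein is missing or altered, although reorientation also shifts bands, so I must read it alongside the electroactivity.

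Below the limit, I could preincubate with a redox partner that tolerates the surface, trap both under the membrane and scan at a few mV/s, since fast scans can hide a mediated peak. I would check each protein alone, a non-partner and a redox-inactive variant. That could demonstrate electron transfer, but the peak position depends on kinetics and cannot supply a missing midpoint.

The evidence for this failure is narrow, and my protein may be fine throughout. The return scans will tell me.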